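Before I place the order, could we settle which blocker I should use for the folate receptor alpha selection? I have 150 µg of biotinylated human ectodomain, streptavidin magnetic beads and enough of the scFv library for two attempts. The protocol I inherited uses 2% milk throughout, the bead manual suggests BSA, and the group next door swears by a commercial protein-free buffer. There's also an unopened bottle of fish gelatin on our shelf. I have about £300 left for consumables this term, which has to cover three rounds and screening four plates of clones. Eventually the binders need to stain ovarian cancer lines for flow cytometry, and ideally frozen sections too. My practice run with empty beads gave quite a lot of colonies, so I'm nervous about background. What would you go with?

Go with biotin-free BSA, at 2% in PBS with 0.05% Tween 20. Milk contains both biotin and a folate-binding protein homologous to your target. Cross-reactive clones may survive depletion and panning in milk, so if you do use it, titrate your hits against that purified homologue alongside the target. About 25 g of BSA should cover selection and screening, and protein-free buffer isn't worth your budget.

Empty beads always give colonies, but you can keep background down:

1. Block beads and phage separately for an hour.
2. Deplete twice on empty beads before every round.
3. Select at 100, 50 and 10 nM antigen, with 5, 10 and 15 washes, changing tubes before elution.
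4. Run a no-antigen control, aiming for tenfold enrichment by round three.

If BSA binders appear, switch to your fish gelatin at 1%. Test ELISA hits early on IGROV-1 cells and a receptor-negative line, since some won't recognise the native receptor.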